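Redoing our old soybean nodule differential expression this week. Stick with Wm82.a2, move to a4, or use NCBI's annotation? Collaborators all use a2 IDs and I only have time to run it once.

Stick with Wm82.a2. With one run available and collaborators all using its IDs, direct comparison with their data is worth more than the improvements in a4, and your main nodule expression patterns are unlikely to change.

Take the genome and Wm82.a2.v1 annotation from the same Phytozome or SoyBase release so that chromosome names match. I'd use Salmon with the genome as decoy, automatic library type detection and --gcBias, followed by tximport and DESeq2. If you already have sound a2 BAMs, recounting with featureCounts is quicker, though it discards multimapping reads by default, which costs you some counts from soybean's closely related duplicates. Try one sample first to check strandedness, assignment rate and ID format before committing the whole set.

Before DESeq2, set aside the dozens of ribosomal DNA segments that a2 lists as genes, since they can appear differentially expressed as a block if rRNA carryover differs between groups. BLAST the transcripts against nuclear and organellar rRNAs, starting at about 90% identity over 100 bases, and inspect borderline matches. Keep ribosomal protein genes.

Moving to a4 makes sense if the group is switching together, or if genes you care about are missing or misassembled in a2. NCBI's annotation is better when you need RefSeq or Entrez identifiers throughout, but translating its LOC numbers back to Glyma IDs would eat into your week.

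When you share the results, add a column of a4 IDs from SoyBase's gene model correspondence, flagging anything that doesn't map one to one. Many names carry over, but some models were split or merged, so look up your top candidates in a4 before anyone orders primers.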